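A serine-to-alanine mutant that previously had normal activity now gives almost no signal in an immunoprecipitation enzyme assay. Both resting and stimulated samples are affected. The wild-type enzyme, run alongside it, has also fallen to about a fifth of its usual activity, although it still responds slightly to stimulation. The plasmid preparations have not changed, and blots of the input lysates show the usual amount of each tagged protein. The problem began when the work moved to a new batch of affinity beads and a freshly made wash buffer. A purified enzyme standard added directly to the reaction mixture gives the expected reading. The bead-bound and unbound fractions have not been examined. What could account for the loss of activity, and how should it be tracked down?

The likeliest explanation is that the new beads capture less enzyme, with the new wash buffer a close second. Both proteins are affected, so the mutant may simply have fallen to background along with wild type. Normal inputs and a normal standard largely clear expression and the detection reagents, but the standard never meets the beads or wash.

1. The beads may bind poorly because of a weak lot or the wrong specificity. Enzyme will remain in the unbound fraction. Check the tag specificity or protein A/G compatibility, then replace the lot or use more beads.

2. The wash may strip the enzyme through incorrect pH or excess salt or detergent. Enzyme will leave the lysate but appear in the washes. Remake the buffer from checked stocks. For many enzymes, 50 mM Tris at pH 7.5, 150 mM NaCl and 0.1% NP-40 is a reasonable starting point.

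3. The wash may inactivate the enzyme or carry an inhibitor into the reaction. The beads will hold normal amounts of protein with little activity. Look for omitted reducing agent or phosphatase inhibitors, or added EDTA if the enzyme needs metal, and finish with two washes in assay buffer without substrate.

To separate these in one experiment, split a stimulated wild-type lysate four ways, testing old and new beads with old and new wash buffer. If the old materials are gone, borrow proven beads and prepare the buffer independently. Assay half of each bead sample and blot the rest beside equivalent proportions of input, unbound fraction and first wash. Also spike the purified standard into washed, mock-treated beads, where a reduced reading would reveal inhibitory carryover.

Once wild type recovers, repeat the mutant and normalize activity to the protein on the beads. If it alone stays low, it may be less stable during washing, so try shorter, gentler washes at 4 °C. If no combination restores wild type, make fresh lysates with fresh lysis buffer and inhibitors.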